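A structural biologist would naturally assume that a peptide sample without the 4.8 Å X-ray peak contains no β-sheets. Yet some sheet-containing fibrils lack that peak, possibly because of slanted packing. Infrared spectroscopy can still reveal their sheets.

Likewise, a standard fly germ cell antibody binds the Vasa protein of one species but not that of its relative. Young germ cells in hybrids may display only the unrecognised version, so occupied tissue appears vacant. Both tests turn an unfamiliar form into an apparent absence.

Exercise.

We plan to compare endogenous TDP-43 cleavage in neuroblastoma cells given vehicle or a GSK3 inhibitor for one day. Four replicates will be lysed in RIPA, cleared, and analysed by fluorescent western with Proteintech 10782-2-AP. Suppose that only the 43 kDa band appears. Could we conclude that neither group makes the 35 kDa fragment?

Solution. Full-length protein corresponds to the familiar sheet or the recognised Vasa, and the fragment to the form that might escape. A blank could therefore conceal both the fragment and a drug-induced fall of over half, so the conclusion is unsafe.

This antibody can miss basal fragment even though its immunogen overlaps it. No missing binding site has been established, and the cause is unknown. Repeat with Abcam ab57105 at 1:1,000 overnight at 4°C. Since laboratories disagree, verify that vehicle lanes give a comfortably measurable fragment, and that TDP-43 knockdown weakens it.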